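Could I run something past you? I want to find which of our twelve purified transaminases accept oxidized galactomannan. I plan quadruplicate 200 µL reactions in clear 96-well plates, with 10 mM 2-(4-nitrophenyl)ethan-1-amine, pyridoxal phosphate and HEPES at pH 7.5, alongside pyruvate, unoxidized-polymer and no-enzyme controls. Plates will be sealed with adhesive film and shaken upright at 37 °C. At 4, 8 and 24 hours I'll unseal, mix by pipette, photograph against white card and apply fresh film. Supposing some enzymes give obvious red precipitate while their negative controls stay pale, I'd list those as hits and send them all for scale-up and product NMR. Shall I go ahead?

The red colour reports on the donor: transamination produces 4-nitrophenylacetaldehyde, which condenses with remaining amine to give the precipitate. The main question is therefore whether donor could be converted without the polymer being aminated.

An enzyme can turn over some donor using pyridoxal phosphate alone, or a keto acid carried through purification. Either would also colour that enzyme's unoxidized-polymer wells, so it would not meet your definition of a hit. Aldehydes on the oxidized polymer can form imines directly with the donor, but that does not itself generate the donor aldehyde, and any resulting colour should appear in the no-enzyme wells. Pyruvate, meanwhile, helps you separate enzymes that reject the polymer from those that are inactive or cannot use this donor.

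Small carbonyl fragments from the oxidation could act as acceptors and escape those controls. That would matter if colour were your final evidence, but every hit goes to product NMR, where amination of the polymer itself can be assessed. With only twelve enzymes, the likely cost is at worst a few unproductive scale-ups.

The handling also suits the chemistry. Viscous polymer and settling solid would disturb absorbance readings, but they matter little when you photograph obvious red material. Sealing limits evaporation over 24 hours, while upright shaking and fresh film limit transfer between wells, and the coloured product is not volatile. Slow enzymes might be missed because polymer-bound aldehydes are dilute, so a pale well only means no detectable activity under these conditions. That does not weaken the positives.

I would go ahead as planned. I am fairly confident that the risk of false hits is low with these controls, and the NMR is the right place to settle what remains.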